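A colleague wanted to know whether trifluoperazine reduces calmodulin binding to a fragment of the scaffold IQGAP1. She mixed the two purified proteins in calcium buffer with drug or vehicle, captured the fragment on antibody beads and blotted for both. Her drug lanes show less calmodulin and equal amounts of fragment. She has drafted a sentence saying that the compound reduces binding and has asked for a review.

Comparing calmodulin per captured fragment between drug and vehicle is the obvious analysis, and it is right here. It can mislead in cells when a stimulus dismantles the complex. EGF, for instance, releases calmodulin from KSR1, so CGS9343B, which blocks release but spares resting binding, leaves more complex than vehicle. Her tubes contain purified proteins, with no signaling to trigger release. She should calculate the ratio for each lane, scale vehicle to 1, and summarize independent repeats. If the decrease is consistent, her sentence stands for these assay conditions.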